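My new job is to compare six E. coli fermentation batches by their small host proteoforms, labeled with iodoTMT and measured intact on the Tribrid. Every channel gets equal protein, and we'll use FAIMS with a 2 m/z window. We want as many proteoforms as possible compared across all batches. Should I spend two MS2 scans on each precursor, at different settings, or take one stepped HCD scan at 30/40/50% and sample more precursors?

Ratio compression is the usual worry with isobaric tags, but both options share the same FAIMS and isolation window, so it won't decide this.

What separates them is whether one compromise setting must serve two ends. A compromise saves time when the two requirements overlap. When they lie far apart, it just collects half-finished observations faster. I need sequence ions to recognize a proteoform and six reporters to compare it, and a recognized proteoform without reporters tells me nothing about batch differences. Choosing by identification count would favor the faster method and cost me comparisons.

For intact iodoTMT proteoforms, the requirements are known to lie far apart, with reporters needing much the higher energy. Stepping through 30/40/50% gives a full set for only about one in four cysteine-containing identifications, and the surviving ratios can look perfectly accurate.

So I'll take two scans, with CID at 25% for sequence and HCD at 80% for reporters as my starting values. That should cost about 30% of the identifications and roughly double the number I can compare. I'll tell the fermentation group to expect complete data for only around 60% of the cysteine-containing proteoforms we identify, and check that share on the first run.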